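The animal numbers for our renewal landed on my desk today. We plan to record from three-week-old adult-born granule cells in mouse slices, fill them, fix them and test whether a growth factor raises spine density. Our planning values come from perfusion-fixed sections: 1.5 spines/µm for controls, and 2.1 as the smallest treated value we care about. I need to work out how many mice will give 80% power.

The tempting input is a difference of 0.6 spines/µm, but that belongs to perfused tissue. Immature granule cells filled in slices can come out about 45% lower. Bright labeling won't protect me, and I can't borrow the spine gains of sliced CA1, which involve different, unpatched neurons.

Both groups appear to fall proportionally, so I'll multiply each by 0.56. That predicts 0.84 and 1.18. The ratio stays at 1.4, while the difference shrinks to about 0.34.

Mice per group are approximately 16 × SD² / difference², where SD is the standard deviation of animal means. If SD stays the same, I need roughly three times as many mice. If it shrinks too, the penalty is smaller, but I shouldn't assume that.

Support for 0.56 is slim, so I'll tabulate 0.4 and 0.75 as well, with extra margin for our protocol. I'll also budget a pilot with fixed slice timing, filling duration and fixation. Dividing its filled mean by its perfused mean gives our own factor, and its filled cells give a first estimate of SD.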